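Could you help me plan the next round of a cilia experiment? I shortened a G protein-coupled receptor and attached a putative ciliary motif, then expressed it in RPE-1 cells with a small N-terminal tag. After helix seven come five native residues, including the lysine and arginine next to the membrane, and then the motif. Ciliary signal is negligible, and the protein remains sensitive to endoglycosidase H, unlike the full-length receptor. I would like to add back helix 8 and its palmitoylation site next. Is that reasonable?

Go ahead and restore helix 8, making one version with its palmitoylation site and one without, each with and without the motif. Those comparisons will separate the contributions of the helix, the lipid anchor and the motif.

I would postpone this if you had cut flush with helix seven, because losing the adjacent basic residues can trap a receptor in the endoplasmic reticulum (ER) and make a functional motif look dead. Your lysine and arginine are still in place, so another folding or export defect is the sensible thing to pursue.

Keep the tag where it is. For each cell, subtract background and divide ciliary signal by total signal, then average within each independent experiment. Run full-length, untargeted and ER-resident references in parallel. Repeat the endoglycosidase H digest with a PNGase F control, so that you can score ER exit separately from ciliary enrichment. Claim targeting only if the motif raises enrichment above both its matched control and the untargeted reference. If these cells make the native receptor, confirm the result in a knockout.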